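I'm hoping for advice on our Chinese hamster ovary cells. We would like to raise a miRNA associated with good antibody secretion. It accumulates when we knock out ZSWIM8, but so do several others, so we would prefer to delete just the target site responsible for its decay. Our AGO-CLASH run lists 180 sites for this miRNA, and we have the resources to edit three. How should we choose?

Most people would edit the three sites with the most chimeras, but those may be ordinary targets that are plentiful or ligate well. Mammalian decay usually needs extensive 3′ pairing, so accept even modest counts as evidence of binding. Keep sites with a perfect seed, at most seven consecutive mismatches after it, and six or more consecutive pairs in the miRNA's last 13 nucleotides. Require conservation of both paired segments. Edit the three with the most negative binding energy for the 3′ region alone. Results elsewhere are mixed, so first confirm that known triggers score well.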